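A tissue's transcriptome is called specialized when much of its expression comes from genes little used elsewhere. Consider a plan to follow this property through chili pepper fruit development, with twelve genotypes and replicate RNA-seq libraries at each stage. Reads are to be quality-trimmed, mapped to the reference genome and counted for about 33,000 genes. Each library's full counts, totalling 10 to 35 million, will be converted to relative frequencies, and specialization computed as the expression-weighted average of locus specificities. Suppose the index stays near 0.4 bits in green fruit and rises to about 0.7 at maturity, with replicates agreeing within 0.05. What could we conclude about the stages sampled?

The libraries differ in depth as well as stage, and deeper ones detect more rare transcripts, so that error need not cancel. However, your index weights genes by expression, and those hovering around detection carry almost no weight. As a rough guide, the sampling bias in entropy-type measures is the number of genes divided by twice the read count, or about 0.002 bits at 10 million reads and 0.0007 at 35 million. That is around a hundredth of your 0.3-bit rise or less, so discarding reads to equalize depth would gain you nothing.

Mapping all twelve genotypes to one reference could undercount divergent alleles, and this would not cancel perfectly because different genes dominate at different stages. But it would have to remove a substantial share of expression selectively by stage to create this pattern. That is unlikely within cultivated pepper, particularly if the rise appears within each genotype.

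The comparison set matters more to the size of the numbers. Specificity is calculated from the samples you include, so "elsewhere" means your other fruit stages. If several similar green stages accompany one mature stage, shared green-fruit genes score as widely used while ripening genes score as specific. That is part of what the index measures, but it means the gap would change with a different sampling schedule. Averaging the green stages into one profile would show how much, should you want a claim that goes beyond this series.

You could conclude that, among the stages sampled, mature fruit has the more specialized transcriptome, devoting more of its expression to genes little used at the other stages. The rise is about six times the replicate spread and far beyond any depth effect. Report 0.4 and 0.7 as relative to this developmental series, since they do not measure specialization against leaves, roots or other organs.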